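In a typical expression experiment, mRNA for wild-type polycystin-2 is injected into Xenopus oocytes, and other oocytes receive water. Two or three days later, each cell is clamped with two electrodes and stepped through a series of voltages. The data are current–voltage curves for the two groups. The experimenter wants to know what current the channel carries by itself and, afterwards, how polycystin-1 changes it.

The interval before recording is too short for this channel. Measured current is I = N × Po × i + B, where N counts surface channels, Po is open probability, i is single-channel current and B is background. Whenever the product is smaller than the scatter in B, a working channel looks dead.

One remedy is to raise Po with the F604P mutation, but that assumes regulation stays the same. It does not. Polycystin-1 with an immunoglobulin kappa signal peptide approximately doubles N and current for wild type, while leaving N unchanged and diminishing inward current for F604P.

That leaves raising N through dose and time. Dose is insufficient, as 90 ng remains undetectable through days 3–5. Therefore, inject about 90 ng and wait until day 7. Slow surface accumulation is a plausible, unproven reason why this works.

Record in buffered 100 mM NaCl with no added calcium. Because B can grow with age, subtract day-7 water controls, and verify that 1:1 co-injection of dominant-negative D643K suppresses the remainder.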